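A yeast biologist would naturally assume that if α-synuclein forms spots when sphingolipid synthesis is disrupted, and soluble GFP doesn't, the spots say something about α-synuclein. But I read that membrane-anchored GFP forms them too, because these cells mishandle membrane-bound proteins generally. My note: simply putting material somewhere has effects, which get attributed to its special properties.

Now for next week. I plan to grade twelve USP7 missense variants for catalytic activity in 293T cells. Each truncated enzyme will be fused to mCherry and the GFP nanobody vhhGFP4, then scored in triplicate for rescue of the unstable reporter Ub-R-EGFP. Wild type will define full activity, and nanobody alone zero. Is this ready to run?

My zero, like soluble GFP, fails to put comparable bulk in the relevant place. The counterpart of anchored GFP is tethered dead USP7, and on this nanobody it rescues almost fully, possibly by shielding the reporter. I would pass inactive variants as healthy.

In yeast one adds the control and looks for an excess. Here hardly any excess remains, so the construct itself must change. I will build on vhhGFP4 R35Q, whose weaker grip makes rescue depend on catalysis at only about a twofold cost to the active enzyme. Before cloning all twelve, I will check that wild type clearly outshines both dead enzyme and nanobody alone at equal mCherry.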